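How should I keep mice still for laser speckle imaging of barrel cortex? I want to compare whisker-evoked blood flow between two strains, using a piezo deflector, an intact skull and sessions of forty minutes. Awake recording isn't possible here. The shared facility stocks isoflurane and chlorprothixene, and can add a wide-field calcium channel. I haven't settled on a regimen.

Best answer: Whatever you choose will circulate through the very structures that generate your signal. An immobilising drug can change how those structures respond without much altering the activity that commands them, so judge it by your actual endpoint.

Evoked flow depends largely on arterioles widening. If the drug prevents that, both strains will show small speckle responses, a real difference may vanish, and the calcium channel will give no warning.

Which drug does this has to be learned from experiment. Isoflurane is the famous vasodilator, yet in mouse auditory cortex it is chlorprothixene that can all but erase evoked dilation while wide-field calcium stays close to normal. Not every lab agrees, and extending this to whisker-evoked flow is an inference that you need to test.

Begin with a short isoflurane induction, then hold both strains at about 1%, without chlorprothixene. In auditory cortex this slows dilation but keeps or increases its size, with smaller responses reported beyond about 1.5%. Wait for steady baseline flow and record long enough to catch a late peak. In a few reference-strain mice, check that deflection trials stand clearly above trials with no deflection.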